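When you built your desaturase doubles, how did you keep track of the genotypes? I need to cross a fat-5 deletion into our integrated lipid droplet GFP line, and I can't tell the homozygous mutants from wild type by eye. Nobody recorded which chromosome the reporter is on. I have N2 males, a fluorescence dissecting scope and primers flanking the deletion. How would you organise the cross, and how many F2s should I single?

Follow the deletion by PCR and the reporter by fluorescence, and single about 40 green F2s. You don't need to map the reporter first, because the cross will reveal any linkage to fat-5, which is on chromosome V.

1. Cross six to eight N2 males with three L4 reporter hermaphrodites on a small spot of food at 20°C.
2. Cross the green male progeny with fat-5 L4 hermaphrodites.
3. Single four to six green L4 hermaphrodites. These F1s must be cross progeny, heterozygous at both loci. Look at their brothers too, because if none are green, the reporter is on X.
4. Let the F1s self, then single 40 green F2s, favouring the brightest, which are often reporter homozygotes.
5. After a day or two of laying, lyse and genotype each mother. Include N2, mutant, heterozygous and no-template controls.
6. From the deletion homozygotes, keep plates where all of at least 30 progeny are green, scoring at a stage when the reporter is clearly visible.

If the loci are unlinked, a quarter of green F2s will be homozygous for the deletion and a third for the reporter. That makes one in twelve, so 40 should yield about three, with a 97% chance of at least one.

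With flanking primers, the short deletion product can outcompete the wild-type band and make a heterozygote look homozygous. Order a primer inside the deletion now, pair it with a flanking one, and confirm that pooled progeny from each final line give no wild-type product.

If hardly any green F2s are deletion homozygotes, the reporter is probably on V. Any that you did find already carry a recombinant chromosome, so single a dozen green progeny and keep an all-green brood. If you found none, screen another 100 to 200, or use a different insertion if linkage is tight.

Freeze two independent lines, plus a sibling reporter line that is wild type for fat-5 as your imaging control.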